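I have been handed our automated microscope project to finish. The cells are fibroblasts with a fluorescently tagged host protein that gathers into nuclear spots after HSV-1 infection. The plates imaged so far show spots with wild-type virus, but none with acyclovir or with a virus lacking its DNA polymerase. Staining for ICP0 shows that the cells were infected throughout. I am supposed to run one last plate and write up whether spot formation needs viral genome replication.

What else did those blank wells lose? With fewer templates, both probably made far less viral RNA. If spots depend on how much the virus expresses, I would get these same images. ICP0 staining cannot establish equal expression.

Above all, then, I need a virus that cannot replicate but still transcribes heavily. An existing ICP4 mutant fits, because it overproduces immediate-early RNA. I will plate it beside mock, wild type and both polymerase blocks. A mutant with no immediate-early expression will tell me whether entry suffices, and single ICP0, ICP22 and ICP27 mutants will test those regulators.

Every condition gets spot counts, plus sister wells for genome qPCR and sequencing of immediate-early, early and late transcripts. That includes acyclovir. I will add spike-ins to equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and calculate viral reads ÷ spike-in reads × 1,000,000. Library size would mislead me because these mutants differ in host shutoff.

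Then I will tabulate what each infection completes. If even one nonreplicating virus makes spots, replication is not strictly required. I would confirm that mutant by qPCR and by staining the untagged host protein. If none makes spots, dependence is plausible, but stays confounded unless some match the viral RNA of spot-forming infections.

Should the mutant work, I will list transcripts higher in all spot-forming infections than in the polymerase-null, and compare available deletions with their parents. Nonsense mutants would leave the RNA in place. If no candidate matters and spots follow total viral RNA, amount becomes my working hypothesis. That would only be a correlation, with no threshold established. Redundant products or a route peculiar to the mutant could explain it, and replication might still help in normal infection.

Had spots survived a verified polymerase block, I could have skipped this panel.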